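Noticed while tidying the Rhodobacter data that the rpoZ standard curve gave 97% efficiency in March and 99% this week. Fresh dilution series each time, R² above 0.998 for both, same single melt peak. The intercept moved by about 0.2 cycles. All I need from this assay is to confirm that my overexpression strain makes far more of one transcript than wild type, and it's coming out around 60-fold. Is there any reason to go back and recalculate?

No, there's no reason to recalculate. Efficiencies of 97% and 99% are within the normal scatter between fresh dilution series, as is a 0.2-cycle shift in intercept, which cancels anyway when both strains are compared on the same plate.

A 60-fold difference is about six cycles, so even applying the efficiency change across that whole gap would move the answer by only about 6%. Report it as roughly 60-fold, give the efficiency as 97 to 99% in your methods, and carry on.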